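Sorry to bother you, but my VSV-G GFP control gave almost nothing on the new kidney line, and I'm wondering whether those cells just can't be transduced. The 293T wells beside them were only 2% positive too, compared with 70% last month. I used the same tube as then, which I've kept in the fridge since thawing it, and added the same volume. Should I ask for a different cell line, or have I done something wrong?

Your virus has most likely gone off in the fridge, so don't ask for a different line yet. The 293T cells are very easy to transduce, and their fall from 70% to 2% means the kidney cells haven't had a fair test. Lentivirus keeps for a few days at 4°C but can lose much of its activity over a month. It's a common slip, and including that control was exactly right.

Thaw a fresh aliquot from the -80°C freezer, or borrow a recently titred stock. Seed both lines to be 30 to 50% confluent, then try your usual volume, a fifth of it and five times it, with 4 to 8 µg/ml polybrene. Include a well without virus, change the medium the next morning and read GFP at 72 hours.

If the 293Ts recover, the old tube was the problem. If they stay low, check their health and your GFP detection settings. If only the kidney cells stay low, try spinning the virus onto them at 800 g for an hour, or using another promoter, such as EF1α. Check their species too, because monkey kidney lines such as Vero restrict HIV-based vectors, which would be a good reason to switch. Otherwise, try the same vector with another envelope, such as amphotropic MLV, before giving up on them, since an occasional line resists only VSV-G entry.

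From now on, freeze virus in single-use aliquots and thaw one on the day you need it.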